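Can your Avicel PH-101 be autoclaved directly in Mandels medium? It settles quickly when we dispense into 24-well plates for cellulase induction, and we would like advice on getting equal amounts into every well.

Yes, Avicel PH-101 can be autoclaved in Mandels medium at 121°C for 20 minutes. Add the urea afterwards from a filter-sterilised stock, since it breaks down on heating, and ideally add the trace elements then too. Settling is normal for these insoluble particles of roughly 50 µm, so the key is to keep the suspension moving throughout dispensing.

1. Prepare 1% w/v (10 g/L), a usual starting point for induction, with a stir bar in the bottle. Make at least 30% extra, because the last portion dispenses unevenly.
2. Cool to room temperature and check that the pH is about 5. Stir for five to ten minutes to break up the sediment, then keep stirring fast enough to clear the bottom without drawing in air.
3. Use wide-bore 1 mL tips, pre-wet them, and always draw from the same depth, about halfway down.
4. Fill one well per aspiration and dispense immediately. Avoid repeater pipettes and unstirred reservoirs, where the cellulose settles between wells.
5. Use about 1 mL per standard well, or 3 to 4 mL per deep well, and add the inoculum separately.
6. Cover with a breathable seal and shake in a humidified incubator. For Trichoderma, start at 28°C and 200 to 250 rpm on a 25 mm orbit, checking that the solids move without splashing the seal.

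To check your technique, dispense three aliquots each at the start, middle and end of a run onto preweighed filters, rinse away the salts, and dry to constant weight. Each millilitre should give close to 10 mg, and agreement within about 5% is a reasonable target. Pool several aliquots if your balance struggles at that scale.

If variation persists, weigh Avicel into individual tubes and autoclave it with one well's volume of medium, rinsing it across with the inoculum. Where the inducer need not be cellulose, 1% lactose avoids settling altogether, although it gives a different enzyme profile.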